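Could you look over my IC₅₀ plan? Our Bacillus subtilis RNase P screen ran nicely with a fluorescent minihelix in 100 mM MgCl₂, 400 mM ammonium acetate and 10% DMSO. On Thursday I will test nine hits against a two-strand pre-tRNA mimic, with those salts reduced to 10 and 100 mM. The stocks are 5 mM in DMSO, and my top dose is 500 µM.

That dose brings in 10% DMSO, which will probably slow the mimic reaction badly by itself. Your screen offers no reassurance, because tolerance can fall from roughly 30% with a minihelix in concentrated salts to roughly 2% with the mimic in dilute ones. Before Thursday, measure initial rates across 0–10% DMSO using the new substrate and buffer. If 10% falls below the solvent-free rate, remake the hits from powder in PEG 200. A final 10% PEG 200 is a reasonable starting point, provided the compounds dissolve and cleavage holds up.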